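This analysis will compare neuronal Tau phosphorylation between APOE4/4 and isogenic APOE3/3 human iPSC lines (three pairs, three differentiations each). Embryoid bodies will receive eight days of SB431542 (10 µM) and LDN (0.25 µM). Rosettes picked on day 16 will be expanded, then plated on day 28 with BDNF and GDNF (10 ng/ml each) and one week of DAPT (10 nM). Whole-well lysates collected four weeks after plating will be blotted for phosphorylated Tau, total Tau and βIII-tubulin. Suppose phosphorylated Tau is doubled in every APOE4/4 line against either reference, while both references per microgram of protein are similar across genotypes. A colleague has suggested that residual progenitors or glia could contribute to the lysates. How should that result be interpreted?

A whole-lysate blot reports on neurons only if they supply most of the protein being measured. In brain tissue, this works despite abundant glia because Tau is strongly enriched in neurons. These cultures may well be mixed too, particularly as 10 nM DAPT is far below the usual micromolar dose and may leave progenitors cycling. Nevertheless, the property on which the method relies still holds, since progenitors and astrocytes contain little Tau compared with neurons.

For those cells to produce the doubling directly, they would have to add as much phosphorylated Tau as the entire APOE3/3 culture contains. Dividing cells can phosphorylate their Tau heavily, but so small a pool would require a large excess of them in every APOE4/4 line. That excess should dilute βIII-tubulin and total Tau per microgram of protein, and neither changes. Cells containing no Tau would simply cancel out of both ratios. Contamination is therefore an unlikely source of the difference.

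The cultures do differ from adult brain in expressing mainly fetal 0N3R Tau, which is already highly phosphorylated, so delayed maturation could raise the ratio. However, a delay sufficient to double it would probably also alter Tau or βIII-tubulin abundance, and both genotypes should still be fetal-like at four weeks. Immaturity mainly limits extrapolation to adult disease.

The result should be interpreted as an approximately twofold APOE4-dependent increase in neuronal Tau phosphorylation at the epitope tested, reproduced across three genetic backgrounds without an increase in total Tau. Residual progenitors or glia do not undermine that reading, and purification is unnecessary to support it. Whether the responsible APOE comes from the neurons or their neighbours is a separate mechanistic question.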